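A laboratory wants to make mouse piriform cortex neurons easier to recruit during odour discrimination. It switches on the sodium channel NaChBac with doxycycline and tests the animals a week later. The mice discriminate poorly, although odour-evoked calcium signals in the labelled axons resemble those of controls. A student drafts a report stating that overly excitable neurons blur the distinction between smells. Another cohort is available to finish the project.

An axon can show ordinary calcium responses after days of channel expression even when its neuron barely fires.

**1. Why is the student's conclusion premature?**

Nobody has measured firing. Slow NaChBac depolarisations probably admit calcium without spikes, and local compensation may boost that influx. Suppressed neurons could therefore explain both observations. This mismatch is known from fly Kenyon cells, and NaChBac does excite some other neurons, so the direction in these mice needs testing.

**2. What should be done with the remaining cohort?**

The decisive step is to count spikes against injected current at one week, matching the behavioural test. Make somatic whole-cell recordings in vivo from about ten cells per group, using doxycycline-treated controls without the channel. Hold near −60 mV and apply one-second steps, starting with −40 to +100 pA in 10 pA increments. Extend the range until controls fire reliably, as these larger cells will probably require. Compare the rate curves, peak rates and input resistances. Verify fast, narrow spikes by eye, and tally plateaus exceeding 100 ms separately.

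Next, confirm channel function with voltage steps from −100 mV to voltages up to +30 mV. Apply a 50 ms moving median, subtract the current in the final 100 ms and measure the inward peak in the first 100 ms. Leak can conceal this current, so analyse with and without low-resistance recordings, choosing a cutoff suited to mouse neurons.

For corroboration, or if patching is unavailable, average odour-evoked ΔF/F over all somata, including non-responders, without thresholding.

**3. Which outcome would force a rewrite?**

Fewer spikes at equal current would show suppression, regardless of plateaus or axonal brightness. Similar input resistance would argue against leak as the explanation. The student should then drop the hyperexcitability claim, choose another manipulation and validate it the same way. More spikes would support the intended increase in excitability.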